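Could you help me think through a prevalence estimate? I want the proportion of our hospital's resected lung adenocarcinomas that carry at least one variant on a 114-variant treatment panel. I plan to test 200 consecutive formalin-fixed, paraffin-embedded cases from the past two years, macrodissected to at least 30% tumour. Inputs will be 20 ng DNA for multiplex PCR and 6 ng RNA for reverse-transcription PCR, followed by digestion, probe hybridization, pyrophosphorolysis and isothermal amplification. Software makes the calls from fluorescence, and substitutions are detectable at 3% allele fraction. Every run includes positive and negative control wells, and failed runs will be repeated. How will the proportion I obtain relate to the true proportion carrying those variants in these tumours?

This chemistry gets its specificity before the final amplification. Pyrophosphorolysis efficiently shortens a probe only when it is correctly paired with its variant target, and only suitably processed probes go on to generate signal. Normal sequence leaves a mismatch that stalls the reaction, and the software applies thresholds to separate the remaining background from true positives.

Could background from fixed tissue still inflate your count? Formalin damage, especially cytosine deamination, does create variant-like molecules, but they would need to approach the calling threshold at one of the exact positions tested. Your 20 ng represents roughly 6,000 genome copies. Even if only a tenth are amplifiable, 3% means about 18 copies carrying the same change, whereas damage in routinely fixed, recent blocks is scattered and usually well below 1% per site. Fusion calls require specific junctions, which fixation does not create. False positives should therefore be too rare to move your estimate appreciably.

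Real variants have a comfortable margin. At 30% tumour, a clonal heterozygous variant sits at roughly 15% allele fraction, five times your detection limit, and most variants on treatment panels are clonal drivers.

Your proportion should therefore be close to the true proportion carrying these 114 variants, with sampling being the main uncertainty. Report it with a binomial 95% confidence interval, which for 200 consecutive cases will be at most about seven percentage points either side.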